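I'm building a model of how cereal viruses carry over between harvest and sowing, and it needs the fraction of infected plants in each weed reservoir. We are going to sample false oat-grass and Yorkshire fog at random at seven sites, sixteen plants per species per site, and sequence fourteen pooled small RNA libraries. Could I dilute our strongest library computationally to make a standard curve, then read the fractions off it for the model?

That curve would describe only the library it came from. Pools of the same grass with similar proportions of positive plants can be a thousandfold apart in viral reads, and a largely positive pool can give no contigs at all. Your model could end up treating a major reservoir as empty. I'd bet fairly heavily that some infected plants just yield very few viral small RNAs, and that dilution by healthy neighbours isn't the culprit. Tired silencing is only a hunch, since they could just hold little virus.

Here is how to get the fractions.

Give every plant its own extraction, and store leftover tissue. Build the fourteen pools from aliquots.

Use the sequencing to draw up a single list of viruses. You can flag those with any two of a contig, more than 200 reads per million, and more than 60% genome coverage. For reads per million, count mapped reads with duplicates and one mismatch allowed, divide by all sequenced reads, and multiply by a million. Those thresholds are a convention, so keep viruses that pass only one.

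Now run RT-PCR for the whole list on all fourteen pools, including those with nothing in the assembly. Do not trim this step, because sequencing alone can lose more than half of the detections. Use a positive control and an extraction blank, and sequence the amplicons to exclude host products of the same size. Go back to stored tissue for any odd positive, and suspect contamination if it won't repeat. For an insect-associated virus, a positive alone does not show replication in the plant.

Then assay the sixteen plants behind each RT-PCR-positive pool. Divide positives by sixteen and attach a binomial interval. Label pools negative in both assays as undetected by either.

Drop the standard curve, and feed the model these measured fractions with their intervals.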